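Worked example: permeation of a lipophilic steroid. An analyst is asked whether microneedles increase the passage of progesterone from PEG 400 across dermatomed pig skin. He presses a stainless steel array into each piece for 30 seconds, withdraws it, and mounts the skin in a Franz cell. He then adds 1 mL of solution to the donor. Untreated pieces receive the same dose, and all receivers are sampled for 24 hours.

Ordinary mounting is sufficient. A clamped grid and spacer are needed when a hydrogel array must remain in the skin under liquid, because needles that lift out early never swell and deliver nothing. This analyst uses steel needles only to puncture the skin and removes them before dosing, which leaves nothing to hold down.

He should clamp the skin between the chambers as usual, seal the donor and maintain sink conditions. Comparing cumulative permeation per unit area in punctured and untreated skin will then answer his question.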